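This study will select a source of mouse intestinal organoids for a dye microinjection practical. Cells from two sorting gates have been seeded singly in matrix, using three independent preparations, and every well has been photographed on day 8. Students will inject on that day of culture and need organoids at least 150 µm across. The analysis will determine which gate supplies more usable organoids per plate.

For each gate, we will divide wells containing an organoid of at least 150 µm by wells seeded, then compare gates within preparations. When such counts stand in for progenitor frequency, they penalise populations whose clones stay too small to see, and all wells, including apparently empty ones, need replating into a colony assay. Here, reaching injectable size is itself the outcome, so a tiny clone is correctly scored as unusable. The photographs are sufficient. We will report usable organoid yield with confidence intervals and choose the gate on that basis.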